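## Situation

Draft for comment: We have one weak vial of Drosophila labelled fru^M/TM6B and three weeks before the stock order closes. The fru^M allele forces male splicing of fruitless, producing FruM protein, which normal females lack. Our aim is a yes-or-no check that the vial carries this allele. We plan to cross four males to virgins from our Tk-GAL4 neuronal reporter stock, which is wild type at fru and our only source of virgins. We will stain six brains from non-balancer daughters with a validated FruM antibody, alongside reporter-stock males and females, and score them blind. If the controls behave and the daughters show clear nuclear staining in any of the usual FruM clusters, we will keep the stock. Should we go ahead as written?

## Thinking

Let's see whether this cross could give us the wrong answer. If the label is right, every non-balancer daughter gets fru^M from her father and a normal copy from her mother. Could that normal copy, or the female splicing machinery, hide the allele? It shouldn't, because the forced splicing is a property of the mutant copy itself. One copy should make detectable protein, and we only need presence or absence.

Then there's the Tk-GAL4 background. As I understand that system, some Tk neurons are male-specific, so looking only at reporter-labelled cells might tie our answer to whether those cells develop in these daughters. But we're using an antibody and accepting any of the usual FruM clusters, so that concern falls away. If the reporter background somehow produced nuclear staining in females, our reporter-stock females would show it, while the males will reveal a failed stain.

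Could we pick the wrong flies? TM6B normally carries Humeral and usually Tubby, both easy to score. The allele changes the nervous system and behaviour while leaving females outwardly female, so we shouldn't confuse daughters with sons. Accidentally including a balancer daughter would give us a negative brain, and couldn't create a false positive. Six brains are plenty when every correctly chosen daughter should be a carrier.

That leaves the weak vial and the deadline. Males carrying this allele over a balancer should court and breed, and using four gives some cover against a dud while leaving the vial's females in place. At 25 degrees we'd have adults in ten to twelve days, and staining and imaging take about four or five more. A slow cross is possible, but we have several days in hand.

None of these objections holds up well enough to change anything, and I'm confident that clear nuclear staining in the daughters, with the controls behaving, would justify keeping the stock. So yes, let's set up the cross today as written.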